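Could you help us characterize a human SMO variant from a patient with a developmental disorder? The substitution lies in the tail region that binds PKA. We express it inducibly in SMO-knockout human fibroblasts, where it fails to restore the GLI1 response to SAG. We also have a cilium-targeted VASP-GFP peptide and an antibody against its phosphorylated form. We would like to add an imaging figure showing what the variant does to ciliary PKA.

Leave your imaging prediction open, because failed transcription does not imply high phospho-VASP. The mouse mutant W622A/R632A/R633A cannot induce Gli1, yet it still suppresses this reporter. If your variant is similar, expecting a knockout-like signal would be wrong by about the full difference between knockout and rescue.

1. Most importantly, measure staining and GLI1 mRNA side by side in knockout, wild-type and variant cells, plus cells expressing the human equivalent of mouse A635S. That substitution is designed to make the PKA pseudosubstrate a substrate. It is your control for weakened suppression, although its signal may stay below the knockout's. Match ciliary SMO across the expressing lines, since excess protein could conceal a partial defect.

2. Begin with 100 nM SAG for 24 hours, followed by 100 nM forskolin for 15 minutes. Adjust forskolin until the response is intermediate, and verify that the PKA inhibitor H89 blocks it.

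3. Outline cilia using GFP in sum projections, then expand each mask by about ten pixels to define a surrounding ring. Calculate (ciliary phospho-VASP mean − ring phospho-VASP mean) / (ciliary GFP mean − ring GFP mean). Compare the means of biological replicates.

4. If the variant still suppresses, test Gαi/o involvement with 100 ng/mL pertussis toxin for 16 hours. Show that this treatment prevents suppression by a ciliary Gαi-coupled receptor such as SSTR3.

5. Put both readouts in the figure, even if they conflict. A low ratio establishes neither normal PKA binding nor an active pathway. A SAG dose series might uncover a subtle defect, but that idea is untested.

These expectations rest on limited work with tagged, inducible SMO in mouse fibroblasts, and other laboratories have had mixed results. Use your control lines to check that they apply in human cells, and restrict your PKA conclusions to cilia.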